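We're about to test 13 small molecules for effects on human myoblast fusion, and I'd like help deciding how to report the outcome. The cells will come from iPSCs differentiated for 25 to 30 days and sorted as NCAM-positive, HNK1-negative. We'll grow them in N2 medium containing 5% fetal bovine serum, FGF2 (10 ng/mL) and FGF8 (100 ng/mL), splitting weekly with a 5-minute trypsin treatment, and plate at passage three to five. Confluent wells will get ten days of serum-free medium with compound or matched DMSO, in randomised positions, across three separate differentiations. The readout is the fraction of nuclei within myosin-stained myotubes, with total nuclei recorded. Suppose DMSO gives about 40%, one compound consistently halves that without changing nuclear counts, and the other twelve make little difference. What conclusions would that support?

Passages three to five mean roughly three to five weeks of expansion after sorting, and myoblasts can lose both growth and fusion capacity with time in culture. For that to undermine your screen, the cells would have to be failing by the time you plate them. This is a modest expansion in medium with supportive growth factors, however, and cells that reach confluence and then put about 40% of their nuclei into myotubes are clearly competent. Any effect of passage is also shared by the compound and DMSO wells from each preparation, so it would not explain one compound consistently differing across three differentiations.

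You can conclude that this compound reproducibly reduces myotube formation, lowering the fusion index from about 40% to 20% at the concentration tested. Unchanged nuclear counts argue against substantial cell loss or reduced density as the cause, and randomisation makes a plate-position effect unlikely. The readout covers both myogenic differentiation and the fusion step itself, so describe the result as reduced myotube formation or fusion index without assigning a mechanism.

The other twelve had little or no detectable effect at the tested doses over ten days, and a 40% baseline leaves room to see changes in either direction. Report fusion index and nuclear counts for all thirteen, showing each differentiation as one biological replicate. Give effect sizes with confidence intervals against matched DMSO, allowing for the thirteen comparisons.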